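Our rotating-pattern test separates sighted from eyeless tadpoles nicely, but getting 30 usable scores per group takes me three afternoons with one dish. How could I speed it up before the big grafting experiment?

I'd run six dishes at once under one camera and score the videos afterward. The easiest way is to lay a monitor flat and display a separate rotating pattern beneath each dish, which should bring three afternoons down to about one.

1. Keep your current dish size, water depth and rotation speed, with one tadpole per dish. Center each dish on its pattern and surround it with a matte collar so the animal can't see its neighbors' stripes.

2. Use two sets of dishes on thin, clear trays, so one batch settles under similar lighting while the other runs. Allow a minute or two after moving the tray, and leave a small air gap above the screen to limit warming.

3. Script the stimulus and recording. With two minutes per direction plus settling and changeover, a batch takes about eight minutes, or roughly 45 animals an hour. Rescore just the first minute of each direction in some existing videos, and shorten the trial if the separation holds.

4. Cut the unusable runs. Well-fed Xenopus tadpoles often swim too little to score, so move all groups into clean medium without food about 24 hours before this test and feed straight afterward. The best fast length is uncertain, so check on one batch that most swim and stay healthy. Test at a consistent temperature, set a minimum swimming requirement in advance, and give inactive animals one retest. Record exclusions by group, since grafting could affect activity.

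5. Automate scoring if that becomes the bottleneck. Free trackers such as ToxTrac work best with a plain background, so try one on a short clip first. If the stripes confuse it, train DeepLabCut or score coded videos at double speed.

Before the big experiment, run about ten sighted and ten eyeless animals on the new setup. This matters most if you currently show stripes from the side, because a pattern below may be less effective, particularly for a graft that faces sideways or upward. In that case, build two or three copies of your existing rig and stagger the starts.

Mix the groups within each batch, rotate their positions, and keep a card with the animal codes in the camera's view.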